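A hasty reader of a gene-silencing screen would discard every RNA hairpin that barely dims its fluorescent reporter. But on long reporters, good hairpins can look weak when their targets lie far from the fluorescent gene, possibly because translation continues after cutting. Shorter reporters give a fairer ranking.

The general point is that a score can mix the property of interest with a detail of how it was measured, favouring whichever candidates have the helpful detail.

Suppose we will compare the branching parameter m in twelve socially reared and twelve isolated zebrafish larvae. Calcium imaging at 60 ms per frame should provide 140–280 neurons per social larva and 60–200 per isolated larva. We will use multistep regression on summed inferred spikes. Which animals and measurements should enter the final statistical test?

Here too, a measurement detail differs between the candidates and can leak into their scores.

| Hairpin screen | Larval imaging |
|---|---|
| Apparent silencing | Estimated m |
| Distant target | Few recorded neurons |
| Good hairpin rejected | Isolation wrongly said to move the brain away from criticality |

The remedies differ, because shrinking the reporter helps, whereas shrinking every recording to 60 neurons leaves a bias that varies with the true m.

**What to remember:** multistep regression is not reliably immune to subsampling when a fixed set of neurons is summed into slow frames. It reads low, severely so below about 100 neurons in one model. Refit random subsets to find where your own estimates level off. With group labels hidden, fix a common count there, provisionally at least 125. Exclude larvae below it, report exclusions by group, and test one value per animal, averaged over repeated draws.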